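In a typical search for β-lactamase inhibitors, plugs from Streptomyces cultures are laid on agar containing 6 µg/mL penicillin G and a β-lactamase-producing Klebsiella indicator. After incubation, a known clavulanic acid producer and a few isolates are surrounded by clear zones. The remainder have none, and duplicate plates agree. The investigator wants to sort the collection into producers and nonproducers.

Can the isolates without zones be called nonproducers?

They cannot, because this dose favors strong producers. The likely explanation is that partly inhibited β-lactamase can still dispose of a little penicillin, although it would fail against more. Neither agreeing duplicates nor a large control zone shows that weak activity is detectable.

What must be done before scoring them?

Test plugs from soy agar cultures, about seven or eight days old, at 0, 6 and 60 µg/mL penicillin G. Require a confluent lawn at 60 and no clearing around sterile plugs. Zones on both penicillin plates alone mark a candidate inhibitor, and a zone only at 60 suggests a weaker or less abundant one. Clearing at zero reveals an antibiotic, which could conceal an inhibitor too.

What does a completely blank set establish?

It means "not detected" for the stated medium, culture age and doses. Support for 60 µg/mL is narrow, and nobody knows how often producers are missed. Check your own sensitivity with a known weak producer if you have one.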